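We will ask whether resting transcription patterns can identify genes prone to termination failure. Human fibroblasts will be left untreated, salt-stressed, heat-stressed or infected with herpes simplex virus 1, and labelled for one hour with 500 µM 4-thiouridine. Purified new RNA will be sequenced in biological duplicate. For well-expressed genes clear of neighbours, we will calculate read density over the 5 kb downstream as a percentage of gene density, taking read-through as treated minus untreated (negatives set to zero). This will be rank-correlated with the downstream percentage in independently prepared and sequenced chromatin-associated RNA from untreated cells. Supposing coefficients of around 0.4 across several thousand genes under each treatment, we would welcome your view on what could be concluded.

A one-hour 4-thiouridine pulse captures newly made RNA, including transcripts extending beyond the normal termination region. Chromatin-associated RNA provides a separate view of nascent transcription at rest. Dividing downstream density by gene density puts genes of different expression on a common scale, and subtracting the untreated value isolates the increase caused by treatment.

Both measures involve downstream signal, so could the arithmetic alone correlate them? That would be a real concern if the same untreated measurement appeared on both axes. Here, the predictor comes from independently prepared and sequenced RNA, so sampling errors are not shared. Moreover, the resting level is subtracted from read-through, so a baseline that merely persisted under treatment would cancel. Setting negatives to zero can give noisy genes small positive scores, but in well-expressed genes this should be minor beside the read-through that these treatments induce. Excluding close neighbours also removes the main source of unrelated downstream reads.

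Coefficients of around 0.4 across several thousand genes would therefore support a real, moderate association: genes with more downstream transcription at rest tend to develop more read-through under salt stress, heat stress and infection. This is consistent with already leaky termination being more easily disrupted, although it does not establish that the three treatments act through one mechanism. The resting pattern would be useful for enriching for susceptible genes, while leaving too much variation unexplained to classify individual genes reliably.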